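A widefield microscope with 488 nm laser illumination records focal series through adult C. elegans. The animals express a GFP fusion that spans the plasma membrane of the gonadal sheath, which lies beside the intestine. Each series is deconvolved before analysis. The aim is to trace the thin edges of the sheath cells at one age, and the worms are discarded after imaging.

Most people would mount live worms and subtract a background value. Consider, however, what a pixel collects:

I = B + R + A.

Here B is the instrument and slide background, R is the reporter, and A is gut autofluorescence, including blur from other planes. Because A is patchy, no constant removes it. Even perfect subtraction would leave its photon noise, and deconvolution sharpens granules along with membranes. A must shrink before acquisition.

A treatment changes the sum to B + sR + rA, where s and r are the surviving fractions. The ratio R/A therefore improves by s/r. Brief fixation in 95°C water brings r close to zero at 488 and 561 nm, while s generally stays near one for membrane-anchored reporters. This gives the procedure.

1. Wash day-one adults in S medium without levamisole, which can elongate nuclei during fixation. Leave a minimal volume in a 1.7 ml polypropylene tube.
2. Add roughly 1 ml of 95°C water. Test durations between a few seconds and a minute, adopting the shortest that darkens the granules.
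3. Cool promptly, let the animals sink, and restore S medium.
4. Place them on a grooved 10% agar pad smaller than the coverslip and seal with beeswax.
5. That day, record fixed and live worms, tagged and untagged, under identical settings. Immobilize the live ones in 3 mM levamisole.
6. Untagged worms have R = 0, so their mean gut intensities give r = (fixed − B)/(live − B).
7. Compare tagged sheath edges away from granules for both intensity and shape.

The last step matters because r is not well quantified and a high s does not guarantee correct localization. The argument fails for soluble, peripheral membrane, nuclear interior and mitochondrial reporters, which dim or lose their organization. Lumen and excretory canal shapes also change and must be studied live.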